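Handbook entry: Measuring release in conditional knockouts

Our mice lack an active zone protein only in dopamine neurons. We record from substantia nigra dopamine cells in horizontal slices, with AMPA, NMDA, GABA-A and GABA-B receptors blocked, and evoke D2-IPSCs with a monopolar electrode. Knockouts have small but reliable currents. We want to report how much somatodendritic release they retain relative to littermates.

1. Run every step in both genotypes. The electrode also fires norepinephrine axons, which escape the deletion and activate D2 receptors. Their share is minor in littermates but can be about half of a knockout's current, so raw amplitudes overstate survival.
2. Patch one cell per slice, allow five minutes for equilibration, and stimulate once per minute. Average three stable peaks as the baseline, B.
3. Apply 1 µM UK14,304 for about eight minutes and average three plateau peaks as U. This α2 agonist suppresses release from those axons. Sulpiride cannot separate the sources because it blocks both.
4. Switch to 1 µM idazoxan, an α2 antagonist, for about eight minutes. Recovery toward B distinguishes suppression from rundown.
5. Calculate 100 × mean U(knockout) / mean U(littermate), averaging within mice first because mice are the independent units. Show the raw ratio too.
6. Compare B − U between genotypes, since a spared input should contribute similar absolute currents.

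Call the result UK14,304-resistant transmission, because suppression may be incomplete and current need not track release linearly.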